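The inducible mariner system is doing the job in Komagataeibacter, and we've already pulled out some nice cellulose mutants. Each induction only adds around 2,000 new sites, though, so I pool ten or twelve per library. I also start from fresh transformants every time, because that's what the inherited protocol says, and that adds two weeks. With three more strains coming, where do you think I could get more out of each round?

I'd look first at cellulose, which traps cells in clumps so that many independent mutants are lost or plated as one colony. If you aren't already, add about 0.2% (v/v) filter-sterilised cellulase during growth and induction, increasing it until the culture disperses. Wash it out before screening for cellulose phenotypes.

Then compare colonies harvested with unique sites in an existing round:

- If the numbers are close, you're limited by sampling, so induce and plate five to ten times more cells.
- If colonies far outnumber sites and a few insertions dominate, suspect early jumps. Shorten the preculture and induce several clones separately.
- If there are many siblings with fairly even reads, shorten the outgrowth and try three inducer levels at two durations, scoring by unique sites.
- If many reads are plasmid, improve curing before scaling up.

If jumps are still too rare and your enzyme is wild-type Himar1, try hyperactive C9. Some hosts can't carry it stably, so first check that uninduced transformants keep up with an empty-vector control under selection through your whole expansion.

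The easiest time saving is the two weeks. Fresh transformants probably guard against leaky transposition or plasmid damage, and early frozen stocks should do that too. Freeze single-use aliquots of three verified, uninduced clones, then compare them once with fresh transformants at equal read depth. Switch if diversity matches.

For the new strains, bank clones at the first transformation and pilot one induction each. Even if yield stays at 2,000, you can run all twelve in parallel from the freezer.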